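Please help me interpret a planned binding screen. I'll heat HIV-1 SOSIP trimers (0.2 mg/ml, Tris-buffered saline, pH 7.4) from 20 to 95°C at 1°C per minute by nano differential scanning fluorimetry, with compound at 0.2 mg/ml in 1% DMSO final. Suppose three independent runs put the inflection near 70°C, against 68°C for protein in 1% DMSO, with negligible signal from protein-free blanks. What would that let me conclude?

A ligand that binds the folded trimer more tightly than the unfolded protein raises its melting temperature. A 2°C rise reproduced in three independent runs is well beyond the usual scatter of this method, roughly a few tenths of a degree, and the blanks exclude appreciable fluorescence from the compound alone.

DMSO can itself change protein stability, but it would need to differ between the samples to explain this shift. Both contain 1%, so its effect is already included in the 68°C reference. Small pipetting differences at that level would not plausibly produce 2°C.

For a typical drug-like mass, 0.2 mg/ml is roughly 0.5 mM, a large excess over the trimer, so even a fairly weak binder could register. The shift therefore does not give you an affinity or a binding site.

You could conclude that the compound stabilises the trimer by about 2°C under these conditions, which is good screening evidence of binding. Count it as a hit and take it forward to a concentration series.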